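A poor yield in an iodine-driven guanidine synthesis is easily blamed on an unreactive amine. Yet when a secondary amine is coupled using tetramethylpiperidine as the base, the base itself captures some of the intermediate that the amine needs.

An oxygenase enzyme can be misjudged too. When it is assayed in a cell extract that supplies its partner proteins, a larger dose can give less activity, probably because scarce partners are spread among incomplete complexes. In both cases, an addition apparently drains something essential.

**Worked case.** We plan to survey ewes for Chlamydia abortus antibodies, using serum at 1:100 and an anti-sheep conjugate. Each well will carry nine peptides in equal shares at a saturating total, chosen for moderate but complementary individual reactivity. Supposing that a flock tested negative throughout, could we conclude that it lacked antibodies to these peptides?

Like the intermediate and the partners, the well surface is finite, and every claimant reduces the others' portion. Each peptide gets a ninth, so weakly reactive ewes might be wrongly cleared.

In human chlamydial serology, mixtures typically read below a serum's best single peptide despite antigen excess, probably because two-armed antibody binding becomes rarer. Strong peptides withstand this, but moderate ones can lose much of their coverage. In sheep this remains a suspicion, especially as small mixtures behave differently between laboratories.

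Before accepting the negatives, set the mixture's own cutoff with known negative sheep. Test the flock's sera and known weak positives on both the mixture and its nine members, subtracting each serum's no-peptide background. If individual reactions vanish in the mixture, survey with separate wells or find stronger epitopes.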